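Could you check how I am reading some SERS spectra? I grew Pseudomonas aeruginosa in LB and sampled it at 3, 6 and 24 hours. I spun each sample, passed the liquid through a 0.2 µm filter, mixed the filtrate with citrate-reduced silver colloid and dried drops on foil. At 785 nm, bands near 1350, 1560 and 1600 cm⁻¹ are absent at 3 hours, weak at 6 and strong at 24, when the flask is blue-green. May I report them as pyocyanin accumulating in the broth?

Yes, that is the natural reading, and the ordinary checks will be enough to support it.

Broth colour becomes a poor guide when bacteria themselves are dried with the colloid. Drying appears to release what they held at harvest, so even washed cells can give a pyocyanin spectrum on a schedule different from that of the broth. Your samples went through a 0.2 µm filter before they met the silver. There are no cells in the drop to release anything, and whatever you detect from the culture was already dissolved in the liquid.

Go ahead with a standard assignment.

1. Measure blank colloid and sterile LB, filtered and dried like your samples. Both can give bands of their own.
2. Add authentic pyocyanin to sterile LB and prepare it with the same batch of colloid. Compare the whole pattern with your spectra, since three matching positions are only suggestive.
3. Keep the mixing ratio, drop volume, drying time and laser settings constant. Use a wide spot or average many positions on the dried ring, because the deposit is uneven.
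4. Add a little standard to a portion of the 6 hour filtrate. The assigned bands should grow together without new ones appearing.
5. Check the trend by measuring the absorbance of the filtrates near 690 nm against sterile medium. If you want concentrations from SERS, calibrate in matching medium and dilute samples into the working range, because the silver surface can saturate.
6. Repeat the measurements in triplicate with cultures grown on three separate days.

If the pattern matches the standard, is missing from the blanks and rises along with the absorbance, report it as extracellular pyocyanin accumulating over time. You do not need cell-washing controls or a comparison of dried and undried cells to make that claim.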